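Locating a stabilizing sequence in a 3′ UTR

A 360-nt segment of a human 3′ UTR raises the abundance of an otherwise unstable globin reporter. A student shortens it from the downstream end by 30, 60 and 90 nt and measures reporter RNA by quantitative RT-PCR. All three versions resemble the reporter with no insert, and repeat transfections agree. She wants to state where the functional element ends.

Keep cutting, and set the boundary from the shortest active construct, even if longer ones fail. All three deletions may leave part of one dispensable structure, whose remnant could mispair with the core. Repeating the transfections would only reproduce that defect.

Predict or probe the fold, then remove the entire downstream domain, placing several endpoints 5–10 nt apart just beyond its inner edge. Merely cutting in unpaired sequence is insufficient. If the fold is uncertain, cut every 20–25 nt across the segment.

Score each version as (construct − no insert)/(full length − no insert), with a cutoff based on control scatter. A reproducibly active construct, ideally with active neighbors, shows that everything it lacks is dispensable in this reporter. An inactive construct is ambiguous. Stop only when deeper cuts, including removal of the next whole domain, remain inactive.

Evidence for such recovery is limited, and junction or spacing effects could explain it as well as misfolding. The deeper cuts test whether it happens here. If activity never returns, the original boundary stands.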